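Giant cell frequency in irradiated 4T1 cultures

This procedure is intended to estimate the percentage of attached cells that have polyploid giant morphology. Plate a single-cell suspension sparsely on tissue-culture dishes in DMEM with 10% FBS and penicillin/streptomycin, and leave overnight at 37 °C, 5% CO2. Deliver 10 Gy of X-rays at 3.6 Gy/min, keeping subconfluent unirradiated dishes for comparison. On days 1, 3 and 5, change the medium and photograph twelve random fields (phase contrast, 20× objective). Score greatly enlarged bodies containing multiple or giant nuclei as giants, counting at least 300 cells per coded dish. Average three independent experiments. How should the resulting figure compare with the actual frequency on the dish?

Scoring by phase contrast works best on flat, well-separated adherent cells, because it relies on my seeing where each cell ends and which nuclei belong to it. Does 4T1 offer that? It adheres well, but it also grows in cohesive islands, so I wonder whether a tight cluster, or a heap of radiation debris, could pass for one multinucleated cell.

To distort the result, such objects would have to make up a sizeable share of the scored giants. Sparse single-cell plating removes most starting clumps, and 10 Gy strongly limits colony growth while leaving many cells to enlarge through arrest or failed division. Those cells spread thinly, showing their nuclei within one continuous cytoplasm at 20×. An island instead has regularly spaced, ordinary nuclei with little cytoplasm around each. Dead cells are mostly rounded and refractile, and many leave with the medium change. I might hesitate over a few objects, especially in crowded late controls, but too few to rival the real giants after this dose.

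I also wonder about size bias, since large cells cross the edge of a photograph more often than small ones. Counting every partial cell would favour giants, but scoring requires visible nuclei, which already limits this effect. Including a cell only when the centre of its nucleus or nuclear cluster lies within the frame takes care of the rest.

So I expect the figure to approximate the actual frequency of giant morphology among attached cells on each day, with no substantial systematic inflation, and to rise well above the control value by days 3 to 5. With 300 cells, counting error alone is roughly two to three percentage points per dish, and somewhat more if the fields are patchy.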